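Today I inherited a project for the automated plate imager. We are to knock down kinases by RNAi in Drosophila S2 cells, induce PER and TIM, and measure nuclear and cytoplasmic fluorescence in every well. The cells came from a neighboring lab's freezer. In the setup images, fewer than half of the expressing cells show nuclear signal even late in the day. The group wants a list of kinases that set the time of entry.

That weak baseline is the first thing to sort out. PER rides in with TIM, which needs importin α1, and some sublines seem to make too little. If import is the slowest step here, changing phosphorylation might barely move my readout, and I would miss real hits.

I'll blot for importin α1, but the deciding experiment is a pilot plate of wild-type PER and TIM with either constitutive importin α1 or empty vector. It must be full length, since removing the importin-β-binding domain impairs import despite tighter TIM binding. I'll sample at 0, 1, 2, 3, 4, 6 and 8 hours and have the classifier separate uniform from nuclear cells.

If importin makes entry earlier or more complete, I'll screen with a fixed amount and keep matching wells without it, because excess could hide mild effects. If nothing changes, I'll look for another cause. The evidence for subline shortages is thin enough that I shouldn't assume one.

Fly period seems indifferent to extra importin, so this bottleneck needn't be the clock's. Hits will need checking in pacemaker neurons.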